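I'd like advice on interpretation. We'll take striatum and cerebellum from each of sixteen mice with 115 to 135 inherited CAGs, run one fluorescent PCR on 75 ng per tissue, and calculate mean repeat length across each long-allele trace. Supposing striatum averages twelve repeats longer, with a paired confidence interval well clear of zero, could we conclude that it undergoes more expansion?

Unequal inherited lengths are the obvious concern, but each mouse serves as its own control.

Having only one reaction per sample could matter more, since an interval is too narrow whenever it omits a variable step. Local peaks in expanded CAG traces do change position and height between PCRs, possibly because few of the 10,000 or so genomes amplify. That would undermine a list of one mouse's peaks.

Your claim, however, concerns a group average of whole-trace means. Every sample has its own amplification, so PCR fluctuations are already in the scatter of the sixteen differences, and therefore in your interval. Keep the single reactions, report the paired comparison, and conclude that expansion is greater in striatum.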